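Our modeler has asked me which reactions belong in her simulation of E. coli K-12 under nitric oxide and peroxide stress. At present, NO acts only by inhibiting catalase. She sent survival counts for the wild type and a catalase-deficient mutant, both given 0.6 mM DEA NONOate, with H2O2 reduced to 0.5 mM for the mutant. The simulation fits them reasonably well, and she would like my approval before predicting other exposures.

First I'll get mutant counts at 0.06 mM donor with 0.5 mM H2O2. Her fit could be hiding two missing terms: sensitization from blocked respiration, which saturates at low NO, and protection, which can cancel it at 0.6 mM. Omitting both would underpredict killing at low exposures.

I'll include 0.15 and 0.6 mM and single-agent controls, then plot log10[S(both)/(S(donor) × S(H2O2))], where S is fractional survival. A negative dip that fades at higher doses argues for both terms. These doses come from one background and medium, so I'll verify respiratory arrest in ours.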